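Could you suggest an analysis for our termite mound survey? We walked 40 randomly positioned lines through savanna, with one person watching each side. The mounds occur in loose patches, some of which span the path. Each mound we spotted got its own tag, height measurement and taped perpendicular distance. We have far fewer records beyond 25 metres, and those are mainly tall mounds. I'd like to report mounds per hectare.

The standard analysis fits a detection curve with size as a covariate. Its weakness is that it assumes a sighting means the same thing at all distances. When people record loose patches by eye, they can subdivide close ones and pool far ones, and the curve then corrects for losses that never happened. In that case, level totals across distance bands would justify a plain strip count.

You tagged and measured each mound separately, however, so nobody had to decide what made a patch. Your decline is what we would expect from low mounds disappearing behind grass. Go ahead with conventional distance sampling.

Drop roughly the farthest 5% of records and call the cutoff w. Try half-normal and hazard-rate functions, with and without height, then select by AIC and check goodness of fit. Using each mound's fitted probability p and total walked length L, compute Σ(1/p)/(2wL). With lengths in metres, multiply by 10,000 for mounds per hectare. Bootstrap entire lines so that your interval reflects the patchiness.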